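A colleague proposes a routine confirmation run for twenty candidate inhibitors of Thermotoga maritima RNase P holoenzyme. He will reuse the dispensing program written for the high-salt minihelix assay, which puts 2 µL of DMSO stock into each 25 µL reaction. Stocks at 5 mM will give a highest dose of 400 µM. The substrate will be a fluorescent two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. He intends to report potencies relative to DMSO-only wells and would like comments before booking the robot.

The plan's main weakness is that every reaction contains 8% DMSO and none shows what the enzyme does without it. With the minihelix in high magnesium and salt, even 30% costs no activity. With the mimic in the proposed buffer, day-to-day experience is that tolerance ends at about 2%. His controls would be scored as fully active however much cleavage the solvent had removed.

Enriching the buffer is not a dependable answer. Whether the sensitivity comes from having fewer ions or from the substrate itself has yet to be tested.

I recommend a pilot before he prepares any stocks. He should omit the inhibitors and set up nine mimic reactions, three without solvent, three with 8% DMSO and three with 10% PEG 200. Because solvents can shift fluorescence, each set also needs an uncleaved standard and a fully cleaved standard. He can then calculate:

initial rate = substrate concentration × initial fluorescence slope ÷ (cleaved signal − uncleaved signal).

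The reactions without solvent must cleave unmistakably, or the assay needs repair first. If 8% DMSO gives the same rate, he can keep his program. If it is reproducibly slower, he has detected inhibition by the vehicle, which is enough to act on even though the pilot cannot explain it.

In that event, PEG 200 is the first choice. It supports dose-response measurements on the mimic, although the case for it is working practice and includes no direct comparison of rates. He should therefore require that his PEG reactions retain the solvent-free rate and that the candidates dissolve. Stocks at 4 mM, dispensed at 2.5 µL per 25 µL reaction, give 400 µM in 10% PEG 200. The liquid is viscous, so he should verify the dispensed volume.

If PEG 200 proves unsuitable, he should step DMSO down until activity returns and concentrate the stocks accordingly, for example to 20 mM for 2%.

He should book the robot once a vehicle passes, hold that vehicle constant across doses, and reserve both vehicle-only and solvent-free wells on each plate.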